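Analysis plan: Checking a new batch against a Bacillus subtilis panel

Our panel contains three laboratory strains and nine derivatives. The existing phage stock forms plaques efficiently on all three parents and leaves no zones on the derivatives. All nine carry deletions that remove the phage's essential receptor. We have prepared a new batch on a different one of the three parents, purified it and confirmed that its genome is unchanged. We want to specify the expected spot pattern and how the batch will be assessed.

Predicting much broader coverage because the production strain changed would misread this panel. Such a change matters when phage DNA can enter resistant cells and then meets defences such as restriction. In that setting, spot-test coverage can shift severalfold, even from around one strain in ten to seven in ten, possibly through host-dependent methylation. Sequence identity, gradient purification and matching restriction-modification annotations offer no guarantee against it.

Here, every resistant strain lacks the essential receptor. Modifying the phage's DNA cannot restore entry, and the remaining strains are already sensitive. We therefore expect the existing pattern, with three of twelve strains inhibited, and will perform the routine batch check.

We will spot old and new batches at equal titre on the same lawns in triplicate, alongside a buffer control. Zones will be recorded as clear, turbid or absent. The batch will pass if it inhibits all three parents and none of the derivatives. An unexpected zone will prompt dilution plating and checks of strain identity and stock purity. No additional propagation hosts are needed.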